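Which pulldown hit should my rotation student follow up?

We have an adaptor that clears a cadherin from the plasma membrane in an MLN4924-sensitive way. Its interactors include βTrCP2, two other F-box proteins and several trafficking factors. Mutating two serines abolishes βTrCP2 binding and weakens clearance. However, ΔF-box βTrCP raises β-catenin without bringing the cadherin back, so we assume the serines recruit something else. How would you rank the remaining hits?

I would put βTrCP2 back on top. The β-catenin response validates your construct for β-catenin alone. Another target can require βTrCP and still show no rescue at any tested dose. Nobody knows how common that is, so make checking it the project.

Have the student delete both paralogs, confirm each allele by sequencing, and stably return βTrCP1 and βTrCP2 one at a time. Do not assume they substitute for each other. Score clearance as surface cadherin without adaptor over surface cadherin with adaptor, using each line's own baseline. If βTrCP is needed, the score sinks toward one after deletion and rebounds with the right paralog.

Next, put your serine mutant beside wild type in all those lines. If the serines only recruit βTrCP, the gap will close in the knockout and reopen on restoration. A surviving gap makes your trafficking hits interesting, since such mutations can disturb other binding too. Vpu's serine mutant, for example, can also lose AP-1/AP-2 binding.

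Turn to the other F-box proteins if clearance continues in knockout cells that rescue an established βTrCP target.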